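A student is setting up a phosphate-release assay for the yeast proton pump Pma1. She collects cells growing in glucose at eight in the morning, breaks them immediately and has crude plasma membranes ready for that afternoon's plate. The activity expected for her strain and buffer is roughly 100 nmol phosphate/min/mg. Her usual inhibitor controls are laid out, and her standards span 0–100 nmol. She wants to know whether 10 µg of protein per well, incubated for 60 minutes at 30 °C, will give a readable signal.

Each ATP hydrolyzed releases one phosphate. While the rate is steady, product therefore grows in proportion to both protein and time:

nmol phosphate = specific activity × mg protein × minutes.

The specific activity that belongs here is whatever survives handling, so write it as A × s × f. A is the activity of fresh membranes from fed cells, s is the fraction left after starvation, and f is the fraction left after frozen storage. Starvation can bring s to about a fifth, and freezing can bring f to about a half. Together they can leave too little Pma1 activity to distinguish from scatter, which would make a plan based on A far too optimistic.

Her cells, however, go straight from glucose to lysis, and the membranes are assayed that day. Both factors equal one, and the ordinary calculation holds:

100 × 0.010 × 60 = 60 nmol.

That lies comfortably within her standards, with room for background ATPases. She should run the plate as planned, with 10 µg per well and her usual inhibitor controls.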